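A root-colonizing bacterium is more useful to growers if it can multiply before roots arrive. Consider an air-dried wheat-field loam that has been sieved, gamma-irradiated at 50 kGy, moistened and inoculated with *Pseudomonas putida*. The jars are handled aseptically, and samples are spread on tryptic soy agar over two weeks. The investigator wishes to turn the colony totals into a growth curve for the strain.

These totals are only upper bounds on the recoverable strain. Even 50 kGy can leave organisms such as *Deinococcus* alive in dry soil, ready to multiply after rewetting. How often this happens is uncertain, so check each batch. Incubate replicate uninoculated jars under identical conditions, plate them at every sampling, and keep the plates at least a week. Identify each colony type from inoculated jars by strain-specific PCR. Blank controls and confirmed identities justify using the totals. If controls grow, count only confirmed colonies, and autoclave and retest the remaining soil before use.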